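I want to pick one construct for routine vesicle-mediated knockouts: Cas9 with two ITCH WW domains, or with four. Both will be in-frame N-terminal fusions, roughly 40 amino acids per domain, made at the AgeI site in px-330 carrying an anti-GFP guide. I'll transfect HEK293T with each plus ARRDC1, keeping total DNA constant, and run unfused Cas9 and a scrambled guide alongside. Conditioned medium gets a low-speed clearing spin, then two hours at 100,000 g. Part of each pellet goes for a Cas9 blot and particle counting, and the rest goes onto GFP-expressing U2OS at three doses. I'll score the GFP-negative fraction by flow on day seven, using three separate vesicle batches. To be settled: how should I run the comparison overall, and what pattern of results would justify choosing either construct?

Following Cas9 along, I see it fold, load its guide, bind ARRDC1, bud, escape an endosome and reach the nucleus. Could roughly 80 or 160 extra residues disable it? Cas9 generally tolerates larger N-terminal fusions, so I doubt it. Directly transfecting limiting amounts of each plasmid into the reporter cells would reveal any important difference. The protein need not last until day seven, because edits persist while existing GFP dilutes away.

Cas9 or plasmid could also reach the pellet without WW-directed packaging. That would have to rival the fusion signal to mislead me, and unfused Cas9 would expose it.

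I would run the comparison as planned, matching particle numbers at three nonsaturating doses, subtracting scrambled-guide GFP loss and comparing curves within each batch. I would also calculate knockout yield per producer dish, using the blot to explain differences in loading. Either fusion must beat unfused Cas9. I would choose four domains if they consistently achieve the same knockout with fewer particles, without an offsetting loss of yield. If two domains match or beat four, I would take the smaller construct. A stronger Cas9 band alone would not decide it.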